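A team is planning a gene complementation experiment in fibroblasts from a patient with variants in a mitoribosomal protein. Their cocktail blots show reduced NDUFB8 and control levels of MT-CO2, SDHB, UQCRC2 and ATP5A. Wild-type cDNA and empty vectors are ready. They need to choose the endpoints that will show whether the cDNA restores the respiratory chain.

Endpoints must cover whatever is deficient, so begin with what a band measures.

At steady state, abundance equals synthesis rate divided by the rate constant for loss. Reduced synthesis can therefore leave abundance unchanged if loss also slows. Moreover, a denaturing blot counts a subunit whether or not it belongs to a working enzyme. Normal MT-CO2 thus proves neither normal translation nor functional complex IV.

Nuclear-encoded subunits can be degraded when assembly fails, so COX4 may fall although mitoribosomes never make it. Low COX4 and activity can indeed accompany normal MT-CO2 in severe mitoribosomal disease, though evidence is scarce and the mechanism untested.

It follows that the team should first assay enzyme activities and blot COX4 separately from NDUFB8. Activity below the reference range establishes complex IV deficiency. Every reduced measure becomes an endpoint, together with uncoupled respiration.

For each endpoint, calculate R = patient/control within each vector. Rescue moves R toward 1 only with the cDNA. MT-CO2 already sits near 1, so its failure to rise cannot count against the gene.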